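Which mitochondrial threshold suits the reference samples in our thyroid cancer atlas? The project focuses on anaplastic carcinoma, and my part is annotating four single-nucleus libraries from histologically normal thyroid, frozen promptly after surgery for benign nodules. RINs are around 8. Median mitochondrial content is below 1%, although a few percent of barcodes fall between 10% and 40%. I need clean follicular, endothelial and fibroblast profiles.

About 5% is appropriate for these libraries. The deciding question is whether the tissue you sequenced was dying before it was removed. That often happens in anaplastic carcinoma, where a tight threshold can eliminate a large share of the malignant nuclei. For those specimens, you would admit profiles up to around 50% and use cell identity and tissue evidence to sort them out.

Your samples are histologically normal thyroid, so there is no necrotic compartment to preserve. A clean nucleus has no mitochondria, and your handful of high values is best explained by attached cytoplasm or free RNA in the droplets. Keeping them would blur the reference profiles.

Run your usual ambient correction and doublet detection. Require roughly 500 UMIs and 300 genes, moving those minimums if a library's histograms call for it. Divide each barcode's mitochondrial UMIs by its total, multiply by 100, and remove anything over 5. Note how many nuclei each donor loses, then normalize, cluster and annotate your three cell types with their standard markers.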